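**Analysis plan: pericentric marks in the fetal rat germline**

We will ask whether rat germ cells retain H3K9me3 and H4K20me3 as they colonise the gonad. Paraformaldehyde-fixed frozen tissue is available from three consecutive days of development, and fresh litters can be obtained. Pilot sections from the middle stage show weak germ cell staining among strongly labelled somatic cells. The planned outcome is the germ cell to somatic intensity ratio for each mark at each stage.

Taking the pilot at face value could turn a partial reduction into a claim of erasure. In mice around day 11.5, routine fixation can nearly abolish germ cell staining for these marks while sparing somatic staining. Whether rats behave similarly needs checking, so we will compare preparations before choosing one.

**Sections.** New tissue will be fixed in ice-cold 4% paraformaldehyde, starting from the three hours used for mice. We will use cryosections because H3K9me3 is unreliable in paraffin. Slides will be thawed and washed in PBS.

**Principal comparison.** One slide from each adjacent pair will be post-fixed in 4% paraformaldehyde for 30 minutes at 37 °C, which preserves the mouse signal. Its partner will receive ten minutes at room temperature, which does not. Both will be rinsed in PBS. We will omit heat retrieval, since cryosections stain without it and citrate alone does not prevent false loss in paraffin.

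**Staining.** Slides will be blocked in PBS containing 2% BSA and 5% donkey serum for 30 minutes at room temperature. Antibodies against each mark and a germ cell marker verified in rat, such as OCT4, will be applied overnight at 4 °C, followed by secondaries and DAPI.

**Confirmation.** Fresh gonadal regions will be pooled, dissociated with a trypsin-like enzyme for six minutes at 37 °C, and washed in PBS with 5% serum. Cells will dry slowly on slides covered with 1% paraformaldehyde and 0.15% Triton X-100, pH 9.2, before staining.

**Measurement.** With imaging settings held constant, we will divide mean germ cell intensity by mean somatic intensity, both for whole nuclei and for above-background regions overlapping dense DAPI. Small DAPI foci will not count as loss, since they may reflect weaker clustering.

**Decision.** Signal that appears with longer fixation will identify the pilot result as a preparation artefact. We will report loss only where extended fixation and spreads agree, and leave disagreements unresolved.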